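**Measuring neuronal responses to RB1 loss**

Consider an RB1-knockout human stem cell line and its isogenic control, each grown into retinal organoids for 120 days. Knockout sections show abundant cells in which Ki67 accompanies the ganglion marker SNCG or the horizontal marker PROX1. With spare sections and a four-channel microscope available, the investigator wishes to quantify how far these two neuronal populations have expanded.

Most investigators would first count those cells, perhaps confirming them with ELAVL3 or ONECUT2. However, proliferating RB1-null cone precursors can stain for SNCG and PROX1 and transcribe both confirmatory markers. Staining may therefore suggest expansion where single-cell profiles show a shrinking neuronal share.

Cone identity must be excluded cell by cell, which an adjacent section cannot do. Combine a nuclear dye, Ki67, one lineage marker and RXRγ on each section. If RXRγ removes control ganglion cells, substitute CRX or OTX2 after verifying tumor labeling.

Within z-stacks, accept only lineage-positive, cone-negative cells as candidate neurons, and tabulate double-positive cells separately. The Ki67-positive proportion of candidates is the cycling fraction. The double-positive proportion of all lineage-positive cells measures contamination, which should be determined for each antibody and genotype because the scheme remains unbenchmarked.

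Give numbers per organoid as well, since tumor growth dilutes proportions. Regard apical ganglion candidates cautiously, and examine cycling candidates with VSX2 to detect progenitors before concluding that any neurons divide.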